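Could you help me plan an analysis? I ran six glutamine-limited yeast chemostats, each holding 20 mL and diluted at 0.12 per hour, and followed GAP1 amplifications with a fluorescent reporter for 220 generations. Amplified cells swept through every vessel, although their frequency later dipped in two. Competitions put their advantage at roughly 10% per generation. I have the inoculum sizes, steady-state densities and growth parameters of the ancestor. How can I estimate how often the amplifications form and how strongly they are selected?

Fit a model of the chemostat itself. At your selection strength, the usual Wright–Fisher fit recovers s but inflates the formation rate about three- to fivefold, even with a matched effective population size. The rate absorbs timing errors, so the curves look right while the credible region misses the truth. Your competitions validate only s.

1. Simulate the ancestor, amplified cells and other beneficial mutants using gᵢ = rᵢS/(S + k), dxᵢ/dt = xᵢ(gᵢ − D) and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Here g is growth rate, r its maximum, x cell density, S and S₀ vessel and feed glutamine, k the half-saturation constant, D dilution rate and Y yield. Calculate s = ln(2) × (r_variant/r_ancestor − 1).

2. Starting at inoculation, draw Poisson numbers of divisions, washouts and mutations in short steps. Begin counting generations when you did at the bench. Each lasts ln(2)/D, about 5.8 hours.

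3. Run 10,000–100,000 simulations from broad log-uniform priors on the rate and s. Train a neural posterior estimator, preferably a spline flow, and repeat with independent training sets to check stability.

4. Fit each vessel separately. If the late dips spoil the early fit, keep only the initial sweep. Vary the assumed rate and benefit of competing mutations.

5. Before using any Wright–Fisher result, simulate chemostat trajectories with known parameters near your estimates and fit both models. Record the ratio of estimated to true rate and how often the intervals contain the truth.

6. Report the chemostat estimate, or divide the Wright–Fisher rate by that ratio. Failing both, divide the estimate by four, its lower limit by five and its upper limit by three, and label the correction approximate.

That factor rests on thin evidence, so repeat step 5 for other conditions. State also that the chemostat rate is model-dependent and unconfirmed by direct measurement.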